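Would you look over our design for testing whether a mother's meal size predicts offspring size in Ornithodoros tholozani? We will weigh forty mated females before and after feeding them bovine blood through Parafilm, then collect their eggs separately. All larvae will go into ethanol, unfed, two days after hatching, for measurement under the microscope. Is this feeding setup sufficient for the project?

Most people would reach for a membrane feeder, and here they would be right. Trouble comes when larvae of this species need a meal to become nymphs. Workers find that they feed poorly through film, and overnight immersion in blood is a workable alternative. Your larvae go into ethanol before any meal, so their feeding ability cannot influence your measurements.

Feed the females in fives over 1.5 mL of blood at 37°C for one hour, keeping each identifiable so that her weights can be paired. Treat the side of the Parafilm they touch with lipids from acaricide-free dog hair, extracted in 2:1 chloroform and methanol, and evaporate the solvent completely in a fume hood beforehand. Using the same hair source throughout is a sensible precaution.

Weigh each female at a fixed interval after feeding, and standardize how long larvae spend in ethanol. Relate mean larval size to maternal weight gain, treating the mother as the replicate. Go ahead with Parafilm as planned.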